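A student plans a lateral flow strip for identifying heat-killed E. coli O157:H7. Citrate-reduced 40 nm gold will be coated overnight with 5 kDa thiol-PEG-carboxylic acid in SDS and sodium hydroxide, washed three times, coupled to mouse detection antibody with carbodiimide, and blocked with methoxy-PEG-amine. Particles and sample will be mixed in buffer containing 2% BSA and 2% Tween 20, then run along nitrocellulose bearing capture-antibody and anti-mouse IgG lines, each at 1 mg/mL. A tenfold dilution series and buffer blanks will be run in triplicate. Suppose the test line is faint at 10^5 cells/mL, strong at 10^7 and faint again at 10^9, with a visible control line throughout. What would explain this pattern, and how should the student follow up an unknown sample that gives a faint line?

The pattern is a high-dose hook effect. A faint unknown could contain either few or very many cells, so the student should rerun it neat and at 1:10, 1:100 and 1:1,000 alongside a blank.

At 10^5 cells/mL, few gold-labelled bacteria are captured, and at 10^7 there are enough to give a strong line. At 10^9, cells and shed O157 antigen exceed the available antibody. The gold is spread thinly over them, while unlabelled antigen occupies the capture sites, so less gold is retained. The control line persists because anti-mouse IgG binds the detection antibody whether or not it carries antigen.

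Could the faint lines simply be particles sticking to the capture antibody? That is unlikely with a PEG coat, blocked coupling sites, and 2% each of BSA and Tween 20. Such sticking would also appear in the buffer blanks, and with the same amount of gold on every strip it would not explain a signal that rises and falls with cell concentration.

If the unknown's line strengthens on dilution, the sample was in the hook region: 10^9 cells/mL diluted 1:100 should give the strong line seen at 10^7. If the line fades and disappears, the sample is a low positive, at roughly 10^5 cells/mL. To estimate concentration, match a dilution on the rising part of the response to the standards and multiply by the dilution factor.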